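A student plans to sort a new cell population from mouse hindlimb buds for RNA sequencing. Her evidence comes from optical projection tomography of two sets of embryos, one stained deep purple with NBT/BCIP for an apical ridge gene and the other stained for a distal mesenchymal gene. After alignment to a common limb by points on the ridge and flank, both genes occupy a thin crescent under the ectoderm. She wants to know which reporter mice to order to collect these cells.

**1. Does the crescent justify ordering mice?**

It does not yet. Heavy precipitate blocks the autofluorescence that records anatomy, so the ridge disappears as a guide to alignment. Although one might predict that its signal would shift outward and leave a gap, it actually spreads into the mesenchyme. A crescent is therefore expected even if no cell expresses both genes. Poor landmarks and limited resolution probably both contribute.

**2. How should she rebuild the map?**

She should first scan a staining series and choose a depth that shows each pattern without holes in the anatomy. For the strong ridge gene, the most useful change is to use a peroxidase-linked antibody with fluorescent tyramide, omitting glutaraldehyde to limit background. Unstained reference embryos of the same stage are fixed in 4% paraformaldehyde with 0.2% glutaraldehyde to brighten their autofluorescence.

Next she places landmarks on the ridge, at the flank junction and at proportional distances along the axes. She fits a thin-plate spline to the anatomy, checks it against the reference and applies that same warp to the signal.

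Finally, she combines about four or more specimens per gene, voxel by voxel. The median gives a conservative domain, while the mean shows fuller extent but favours dark specimens. Neither removes a shared displacement. Chromogenic intensity also compresses high expression, so she should not compare absolute levels between embryos when choosing a reporter.

**3. If a thinner crescent survives, can she start sorting?**

She still needs direct evidence, because even fluorescent maps cannot reliably distinguish touching layers. The error has no established size, so she should map two markers known to lie separately in ridge and mesenchyme. Any crescent about as deep as their overlap is unresolved. Some genes really do occupy both layers, so she should examine unwarped scans and sections, and order the mice once double labelling shows cells carrying both transcripts.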